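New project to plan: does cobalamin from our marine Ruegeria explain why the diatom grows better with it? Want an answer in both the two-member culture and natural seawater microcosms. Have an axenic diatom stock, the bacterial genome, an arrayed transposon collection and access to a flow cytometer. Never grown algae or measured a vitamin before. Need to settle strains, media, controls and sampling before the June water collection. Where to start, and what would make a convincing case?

Start by showing that your diatom can be limited by B12. Diatoms with only the methionine synthase MetH need it, whereas those with MetE can manage without. Grow yours in artificial seawater with f/2 nutrients, silicate, thiamine and biotin, with and without about 400 pM B12. Try 18 to 20 °C and 50 to 100 µmol photons per square meter per second on a 12:12 cycle. Allow three or more transfers to exhaust reserves, then run a dose response from 0 to 100 pM. Check axenicity with marine broth and SYBR staining.

Meanwhile, confirm the cobalamin pathway in Ruegeria and pick one insertion in ring synthesis and one in final assembly, such as cobalamin synthase. A ring mutant that makes no B12 in culture may still finish it from cobinamide supplied by seawater bacteria. Verify both, complement the late mutant, and measure their B12 production with and without cobinamide, including a cell-free control. The mutants may need B12 or methionine themselves, so check that they reach wild-type numbers in coculture. Wash all inocula well, because rich media carry B12.

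Compare diatom alone, wild type, each mutant and the complemented strain, all with and without saturating B12, in four replicates. Start near 10,000 diatoms and 100,000 bacteria per mL. Count at the same time daily for 7 to 10 days, using chlorophyll fluorescence and SYBR Green. Have an experienced lab measure cobalamin in pellets and filtrates by LC-MS, since bioassays can respond to analogs the diatom uses poorly. Keep samples dark and frozen.

In June, add B12-starved diatoms to both 0.2 µm filtered water and water with its bacteria retained but grazers reduced (about 1 µm filtered). Compare no bacteria added, wild type and both mutants, each with and without B12. Supply nitrate, phosphate, silicate and iron so that other shortages don't mask the effect, and keep unamended bottles too. Freeze starting water for B12 and cobinamide, sample daily, and track Ruegeria by qPCR. Pilot this beforehand.

The case is convincing if mutants lose the benefit, complementation or B12 restores it, and wild type adds little once B12 is plentiful. If the ring mutant still helps in seawater but the late mutant doesn't, suspect B12 made from an outside precursor. Any benefit remaining at saturating B12 suggests a second mechanism. If B12 alone does nothing in June, that water wasn't B12-limited, so deplete it with a diatom growth cycle and retest.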